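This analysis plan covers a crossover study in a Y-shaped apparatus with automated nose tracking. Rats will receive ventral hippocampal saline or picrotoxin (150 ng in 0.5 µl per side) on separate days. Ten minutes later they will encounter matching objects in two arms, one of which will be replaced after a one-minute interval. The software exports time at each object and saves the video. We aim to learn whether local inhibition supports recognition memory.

The conventional analysis would read a lower exported preference score as memory loss, but a nose tracker does not recognise seizure-related behaviour. Despite its subconvulsive label, our dose can elicit such behaviour in a majority of rats and reduce their initial exploration, with no shock or water restriction involved. We will treat these as leading explanations for any deficit.

**Dose.** Experience differs among laboratories and infusion sites, so we will check tolerability in our own animals, as should anyone reusing this plan. We will step the dose down if signs appear, without presuming that 100 ng is safe.

**Observation.** A person will watch from infusion to the end of testing, covering the 5–30 minute onset period. They will log wet dog shakes, facial twitching, wild running, clonic movements and loss of posture, confirming these on video. Without electrophysiology, nonconvulsive seizures will remain possible.

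**Exclusions.** A convulsion, or exploration below 5 seconds in either phase, will exclude a rat. Signs will be reported for every animal infused. Because mildly affected rats remain, we will plot each rat's deficit against its sign count.

**Exposure.** Paired comparisons will cover sample exploration and virtual line crossings. Reaching roughly 30 seconds of sampling will not excuse a treatment difference.

**Preference.** We will compare (novel − familiar)/(novel + familiar) between treatments, then test the treatment-by-object interaction on raw seconds and each object alone. Extra familiar time would favour forgetting, whereas lost novel time could reflect changed novelty processing.

**Inactivation.** Counterbalanced sessions will include 250 ng of muscimol, as 500 ng can act nonspecifically. A picrotoxin-only effect would point to connected regions, possibly the dorsal hippocampus, whose inactivation can impair recognition at this very interval.

**Conclusion.** We will favour a memory interpretation only if the deficit persists with normal sampling and no signs. Otherwise, we will report impaired novelty preference alongside those confounds.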